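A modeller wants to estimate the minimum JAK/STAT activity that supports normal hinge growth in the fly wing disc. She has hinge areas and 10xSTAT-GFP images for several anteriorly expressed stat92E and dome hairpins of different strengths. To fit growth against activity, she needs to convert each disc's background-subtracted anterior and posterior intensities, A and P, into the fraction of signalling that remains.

Let A₀ and P₀ be the intensities in separate control discs. Knockdown gives A = rA₀, where r is the remaining fraction. Because signalling limits Unpaired expression, knockdown also sends extra ligand posteriorly, giving P = kP₀ with k above one.

Hence (A/P)/(A₀/P₀) = r/k, so internal normalization underestimates the activity that growth requires. Fit against r = A/A₀ instead.

Measure k = P/P₀ for each hairpin, since its size is not established. It can be large enough to alter posterior fate, which arithmetic cannot undo. To keep k near one, inhibit with truncated, ligand-trapping Dome.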